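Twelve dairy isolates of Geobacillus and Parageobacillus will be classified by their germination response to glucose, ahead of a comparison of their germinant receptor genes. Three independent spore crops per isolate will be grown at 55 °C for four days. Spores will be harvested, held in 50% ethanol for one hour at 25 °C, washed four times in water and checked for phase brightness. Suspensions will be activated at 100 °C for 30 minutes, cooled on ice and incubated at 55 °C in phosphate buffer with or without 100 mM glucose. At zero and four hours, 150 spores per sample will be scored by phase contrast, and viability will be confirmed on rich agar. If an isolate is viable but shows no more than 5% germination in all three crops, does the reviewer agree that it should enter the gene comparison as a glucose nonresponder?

For a comparison of receptor genes, a nonresponder must be an isolate whose spores lack the response by nature. Counting error is little threat to that label, since 5% is about seven spores in 150, and a substantial response would hardly score so low three times. Four hours with 100 mM glucose at 55 °C is a generous opportunity for these thermophiles, and the initial scores and buffer controls account for spontaneous germination. Heating at 100 °C would injure many mesophilic spores, but it is a conventional activation for spores this heat resistant.

The hour in 50% ethanol is harder to dismiss. It is used because spores survive it while vegetative cells die, yet survival does not show that every germination pathway is intact. Nutrient receptors sit in the inner membrane, and alcohols can perturb that membrane and alter germination. Four washes should remove residual ethanol, but they would not reverse a lasting change, including one that made the receptors more vulnerable to the heating that follows. Such sensitivity could differ among isolates.

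Would any planned check reveal this? A spore with an impaired glucose response would still be phase bright. It could also form a colony on rich agar, which offers many germinants and more time, and a minority of competent spores would suffice for growth. All three crops receive the same treatment, so their agreement would simply reproduce the artefact. An isolate with functional glucose receptors could then enter the nonresponder group, obscuring a real genetic association or creating one that actually tracks ethanol tolerance.

It is uncertain whether ethanol at room temperature does this to these isolates, but the design cannot tell, and finding out takes only a portion of each crop. The reviewer therefore does not agree on the present evidence. Each crop should be split, with one portion cleaned by water washes alone, then activated and scored identically. An isolate that stays at or below 5% without ethanol can enter as a nonresponder under these conditions, while one that germinates specifically with glucose belongs among the responders.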